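In shaken synovial (joint) fluid, Staphylococcus aureus forms microscopic aggregates that grow into visible clumps within hours, so when you add an antibiotic determines which size you test. Infected joints can contain both sizes, and the usual test, dosing broth at inoculation, models neither.

The minimum inhibitory concentration (MIC) can be roughly 4–30 times higher in bovine synovial fluid than in broth, and typically rises severalfold again when dosing waits 6 hours. Protection by aggregates is a likely explanation, though the cells' growth state may instead be responsible. Whether visible clumps respond differently from microscopic aggregates isn't established.

Results differ between labs: clumps can appear within 1–2 hours, and methicillin-resistant S. aureus can become more sensitive to cefazolin in artificial joint fluid. Check your own isolate, drug and fluid lot. Inspect cultures hourly, and measure aggregates at 2, 6 and 9 hours and overnight, using SYTO 9 stain and confocal microscopy. If none form, just compare fluid with broth. If they grow, this is a workable recipe:

1. Shake about 10^5 colony-forming units/ml in 50 µl of bovine synovial fluid per well at 37°C and 200 rpm.
2. Let your pilot set the dosing time. Starting estimates are 6 hours for 5–30 µm aggregates and, less certainly, 9 hours for visible clumps. If clumps appear early, restart only if you want microscopic aggregates.
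3. Count parallel wells at dosing. First disperse them by sonication (5 minutes, 45 kHz), then proteinase K (100 µg/ml, 30 minutes, 37°C). Confirm dispersal by Gram stain, since remaining clumps cause undercounting.
4. Add 50 µl of double-strength drug in the same fluid to intact cultures. Include broth and synovial fluid controls dosed at inoculation, with matched bacterial loads.
5. After 24 hours, centrifuge the plates and read the MIC. Disperse and plate to find the concentration that kills 99.9% of the load present at dosing.

Before generalising about a drug, test both sizes at matched loads. If MIC or killing differs, report each size separately. If both match, one size will do for that isolate and drug.

S. aureus also aggregates in human synovial fluid, but check drug responses there. S. lugdunensis can form smaller aggregates more slowly, and Prevotella bivia can show neither aggregation nor an MIC rise. Pilot other species and fluids first. These timings don't cover biofilm on implants.

Use standard broth to classify resistance, because clinical thresholds are defined in it, or when an isolate neither aggregates nor responds differently in synovial fluid. To model prophylaxis, dose synovial fluid at inoculation. To model established infection, dose when aggregates reach your target size.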